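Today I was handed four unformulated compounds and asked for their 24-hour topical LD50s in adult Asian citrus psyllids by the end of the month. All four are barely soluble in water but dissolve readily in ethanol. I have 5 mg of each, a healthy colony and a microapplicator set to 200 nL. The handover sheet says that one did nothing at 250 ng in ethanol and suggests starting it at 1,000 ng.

I am tempted to follow that suggestion, but I don't know that the first dose ever got inside. A dissolved compound may simply be left on the wax when the ethanol dries. Omitting surfactant can hide an order of magnitude in potency, so I'll address that before spending more material or switching to acetone.

My vehicle will be 0.01% Tween-80 in ethanol, made by bringing 100 µL of a 1% stock to 10 mL. I need it in every dilution and on the controls too.

I'll keep 250 ng as the top dose, which requires 1.25 mg/mL, and make four threefold dilutions. After recentering on a pilot, I'll treat about ten chilled adults per dose in each of three cohorts. Vehicle deaths must stay under 10%.

I can't assume all four will benefit, since the evidence covers very few compounds. Before I write "inactive" beside any of them, I'll compare equal doses with and without Tween-80, each with its own control. Every LD50 I hand back will state the vehicle.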